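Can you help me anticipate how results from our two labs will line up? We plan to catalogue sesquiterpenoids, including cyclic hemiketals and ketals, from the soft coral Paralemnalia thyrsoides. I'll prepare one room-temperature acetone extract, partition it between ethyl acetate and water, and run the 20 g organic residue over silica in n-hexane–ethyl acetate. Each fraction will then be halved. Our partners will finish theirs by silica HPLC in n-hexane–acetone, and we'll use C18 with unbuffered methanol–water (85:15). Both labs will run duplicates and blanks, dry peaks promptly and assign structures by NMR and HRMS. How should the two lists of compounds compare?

Silica separates mainly by polar interactions and C18 by hydrophobicity, so the two methods will put the same compounds in different orders. Neither normally changes their structures. The reaction worth considering is conversion of a cyclic hemiketal to its methyl ketal in your methanol eluent. That exchange generally needs acid to generate an oxocarbenium ion, and is favored by dry methanol and long contact. Your eluent has no added acid and contains 15% water, contact lasts roughly minutes to an hour, and the peaks are dried promptly. Appreciable conversion is unlikely, and the shared extraction and first column involve no methanol.

The two lists should therefore agree closely, with the same major sesquiterpenoids and the same hemiketals and ketals. A methyl ketal present in the starting fractions should turn up in both labs. Expect modest differences in yield and in which minor compounds or close epimers are obtained pure enough for NMR. Match the entries by formula and by NMR spectra in the same solvent, since elution order will not correspond.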